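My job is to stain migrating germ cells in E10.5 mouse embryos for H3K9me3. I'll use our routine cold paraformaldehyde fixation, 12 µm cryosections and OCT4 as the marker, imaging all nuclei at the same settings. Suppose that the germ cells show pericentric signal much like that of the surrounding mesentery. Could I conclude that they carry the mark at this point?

I'm comparing cell types through a stain, which misleads if preparation hides the target in just one of them. Germ cells at E11.5 are such a case: routine fixation can make their H3K9me3 seem absent beside normal somatic nuclei, so they call for 30 minutes of post-fixation at 37 °C and confirmation in spreads.

That problem needs cells whose signal depends on the extra fixation. Mine are E10.5, when H3K9me3 stains without it. I'll therefore wash, block and stain overnight as usual. If the signal coincides with dense DAPI regions in OCT4-positive nuclei, I can report that these germ cells carry pericentric H3K9me3.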